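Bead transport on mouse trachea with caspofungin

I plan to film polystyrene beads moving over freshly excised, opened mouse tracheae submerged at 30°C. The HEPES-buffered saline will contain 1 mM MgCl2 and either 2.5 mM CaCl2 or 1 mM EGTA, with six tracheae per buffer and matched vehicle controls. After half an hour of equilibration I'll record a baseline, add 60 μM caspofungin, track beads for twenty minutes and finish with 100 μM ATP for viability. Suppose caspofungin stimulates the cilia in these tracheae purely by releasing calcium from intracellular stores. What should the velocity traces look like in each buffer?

Beads on a submerged trachea are carried by the flow that the cilia generate, and ciliary beating speeds up when cytosolic calcium rises. That calcium can enter from the bath or be released from stores, chiefly the endoplasmic reticulum. EGTA in calcium-free saline removes the first source, but it does not cross membranes, so it cannot directly chelate stored or newly released calcium. Basal beating is driven by ATP-consuming dynein and continues without external calcium.

The point to weigh is whether half an hour in EGTA would empty the stores before the drug arrives. They do leak, but unstimulated cells pump much of that calcium back, so at 30°C I would expect partial loss, with enough left to release. Cell junctions also loosen without calcium, but bead transport should persist over an exposure of this length. These effects are more likely to reduce the response than to abolish it.

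**You should therefore see bead velocity rise after caspofungin in both buffers.**

In 2.5 mM calcium, expect a steady baseline, then a rise over the first few minutes. Velocity may stay elevated for much of the twenty minutes, because stores can refill and their emptying can itself open calcium entry channels.

In EGTA, the baseline may be somewhat lower, but there should still be a clear rise with a similar onset. It may peak lower and fall back sooner, because calcium pumped out of the cells cannot be replaced. The vehicle traces should stay roughly flat or decline slightly in both buffers.

ATP should accelerate the beads in the vehicle controls, more briefly in EGTA. After caspofungin in EGTA, its effect may be weak because it also draws on stored calcium, so this would not by itself mean dead tissue. The signature of store release is the initial rise over matched vehicle that survives removal of external calcium.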